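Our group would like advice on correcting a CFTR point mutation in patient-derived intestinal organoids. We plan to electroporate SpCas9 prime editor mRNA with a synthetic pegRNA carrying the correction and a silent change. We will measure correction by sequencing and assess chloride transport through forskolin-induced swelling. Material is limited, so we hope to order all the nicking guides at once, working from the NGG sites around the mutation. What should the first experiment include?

Before ordering, scan the corrected sequence, including the silent change, for PE3b guides at both NGG and NAG. These match the edit and are designed to nick the opposite strand mainly once it is installed. Restricting yourself to NGG could leave only PE3 guides, which also nick uncorrected DNA and carry more indel risk.

The case for including NAG comes from a mouse cell line. There, for at least one target edited by plasmid with silent changes, such a guide adds a modest amount of correction over no nicking guide and produces very few indels. The same gain has yet to be established in human cells.

Run the pilot in your organoids with RNA electroporation. Give three replicates each the NAG guide, your strongest NGG candidate or a non-targeting guide, without varying the editor, pegRNA or total guide dose. Reserve untreated organoids for background, and sequence for both correction and indels.

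Agree on an indel limit beforehand. Expand whichever group has the most correction within that limit, and use it for the swelling assay.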